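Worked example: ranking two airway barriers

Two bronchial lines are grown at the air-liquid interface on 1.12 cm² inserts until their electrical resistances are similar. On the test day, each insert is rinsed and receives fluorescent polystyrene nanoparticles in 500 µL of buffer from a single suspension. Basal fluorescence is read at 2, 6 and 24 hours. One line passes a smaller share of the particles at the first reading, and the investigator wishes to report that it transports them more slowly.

The particles arrive in 500 µL of buffer on every insert. Liquid depth in µm equals 10 × volume (µL) / area (cm²), so both lines lie beneath about 4,500 µm of the same suspension.

Depth becomes a concern when an aerosol lands on cultures left in air. The particles then enter a film made by the cells, which may be several times deeper on one line than on another. Equal deposits give unequal concentrations and travel distances, and a deep film may imitate slow transport. Here the cultures were rinsed, and even a residual film of a few tens of micrometres would change the total by only about one percent. Concentration and distance already match, so no spare inserts are needed for measuring native films. The usual analysis applies.

1. Confirm that the barriers stayed intact throughout the incubation, using resistance or a paracellular tracer.

2. Subtract the blank and convert fluorescence to particle mass with standards made in the receiving medium. Check that the dye remains bound to the particles.

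3. Multiply each basal concentration by the basal volume, and add back any mass withdrawn in earlier samples.

4. Divide this cumulative mass by the applied mass to obtain the translocated fraction.

5. Run cell-free inserts to establish that the membrane itself lets the particles through.

6. At the end, assay the apical suspension and the cells, and compare the total recovered from all compartments with the amount applied.

7. Compare the time courses across independent cultures, reporting means and their uncertainty.

If these routine controls are satisfactory and the difference exceeds the variation between replicates, the investigator's reading stands. The line that passes less at 2 hours has the slower early transport under these conditions, and it can be reported as such.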